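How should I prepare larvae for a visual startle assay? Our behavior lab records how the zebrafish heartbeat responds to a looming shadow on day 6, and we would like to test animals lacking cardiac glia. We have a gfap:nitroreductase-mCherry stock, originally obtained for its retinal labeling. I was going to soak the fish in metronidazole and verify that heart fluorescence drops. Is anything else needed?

You could end up blaming cardiac glia for a weak response in fish that simply see poorly. Soaking exposes the labeled glia of the retina and brain too.

Deliver the metronidazole through the caudal vein, which drains to the heart. This can reduce cardiac signal with no detectable retinal change. The dose looks hopelessly small when averaged over a larva, but the heart meets it before it has spread. And although the drug enters nervous tissue, too little may arrive to kill cells.

Try several doses, given once or daily between days 3 and 5, alongside vehicle injections. On day 6, subtract background and calculate 1 − treated mean / vehicle mean for heart and retinal mCherry separately. Keep the smallest exposure that depletes the heart, and go lower if both organs dim.

Support for sparing comes from few animals of one line, and your assay depends on vision. Check that the retinal confidence interval excludes a loss you would care about, inspect the brain, and confirm any altered response by laser ablating cardiac glia, with separate controls.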